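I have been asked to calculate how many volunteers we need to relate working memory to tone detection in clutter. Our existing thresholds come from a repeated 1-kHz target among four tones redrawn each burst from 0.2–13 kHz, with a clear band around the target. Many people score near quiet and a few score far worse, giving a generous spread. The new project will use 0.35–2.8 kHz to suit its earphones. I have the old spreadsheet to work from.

I cannot assume that spread will survive. Density suggests adding a few decibels to everyone, but three surrounding octaves can remove easy segregation, raising thresholds roughly 20 dB to on-frequency levels. Good listeners have most to lose, so the spread might halve, potentially weakening our correlation. These sizes are tentative. I will pilot both ranges interleaved, alongside a reference with matching count, level and timing within a third of an octave of the target. After subtracting quiet thresholds, I will base recruitment on the narrow range's variance and repeatability.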